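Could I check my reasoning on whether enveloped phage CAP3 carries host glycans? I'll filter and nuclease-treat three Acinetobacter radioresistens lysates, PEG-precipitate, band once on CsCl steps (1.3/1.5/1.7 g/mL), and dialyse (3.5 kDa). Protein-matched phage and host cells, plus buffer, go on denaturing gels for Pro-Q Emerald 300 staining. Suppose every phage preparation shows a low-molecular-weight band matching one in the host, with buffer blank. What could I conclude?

Pro-Q Emerald reports periodate-oxidisable carbohydrate, whatever particle it came from. A low-molecular-weight band in Acinetobacter is most likely lipooligosaccharide (LOS), and lysis releases plenty of that in outer membrane vesicles and fragments. The question is whether your purification removes them.

It probably won't. Small vesicles pass the filter, resist nuclease, precipitate with PEG and stay inside the dialysis membrane. CsCl separates ordinary tailed phages from membranes because those phages band near 1.5 g/mL, but a lipid-containing phage is much lighter, roughly 1.2 to 1.3 g/mL, overlapping outer membrane material. Both should collect around your top step. The stain detects nanograms of LOS, so modest carryover is enough.

If CAP3 carried no glycan at all, you would therefore still expect a host-matching band in all three preparations. The buffer blank only excludes reagent contamination, and matching protein loads does not tell you which particles hold the sugar.

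You could conclude that the preparations contain a glycan that co-migrates with a host species, probably LOS, but not that the virions carry it. Process a mechanically lysed, uninfected culture identically and collect the same gradient position. A band there would demonstrate carryover, although its absence would be less decisive because infection can release more vesicles. Then add a rate-zonal sucrose gradient and compare glycan, plaque titre and an outer membrane marker such as OmpA across the fractions. Glycan that follows infectivity away from that marker would support incorporation, especially if glycan-directed gold labelling decorates recognisable virions by electron microscopy.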